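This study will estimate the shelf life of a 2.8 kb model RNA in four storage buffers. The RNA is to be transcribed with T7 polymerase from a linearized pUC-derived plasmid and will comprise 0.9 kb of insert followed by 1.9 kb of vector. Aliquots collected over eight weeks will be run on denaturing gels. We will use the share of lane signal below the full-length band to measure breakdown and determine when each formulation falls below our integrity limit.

This analysis requires starting RNA of one length. We will first map whether the transcript enters the pUC origin, where an unannotated stop can release about half of T7 transcripts early. Those molecules would be scored as degraded, understating shelf life. If the origin lies within the planned 2.8 kb, we will substitute an origin-free template of equal length, or enlarge the insert until the template can end before the origin. Because termination may vary between constructs, we will apply no fixed correction. Storage will begin only after fresh, DNase-treated RNA gives one band on a denaturing gel.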